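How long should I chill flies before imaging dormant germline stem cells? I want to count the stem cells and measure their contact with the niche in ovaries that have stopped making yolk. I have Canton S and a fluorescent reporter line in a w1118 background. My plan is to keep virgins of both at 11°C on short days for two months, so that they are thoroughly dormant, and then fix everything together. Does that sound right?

Two months is too long for deep arrest in Canton S. About half the females have yolk at 1–2 weeks, and this drops below one in ten at 3 weeks. It then returns to about half at 6–9 weeks and reaches roughly 70% at 12, all without warming. Early yolk might be resorbed before the arrest loosens, but that explanation is unproven. You would be imaging a mixture of arrested and yolk-producing ovaries.

Your reporter needs separate attention. Plain w1118 gains yolk throughout the cold, with about 40% positive even at 3 weeks. Run a time course on both stocks first.

1. Move virgins at 3–6 hours old to 11°C and 10 hours of light, on sucrose-yeast food renewed every three weeks. The Canton S figures apply to those conditions.
2. Randomize a single eclosion cohort of each stock into at least four vials per date, with about ten females per vial.
3. Dissect after 1, 2, 3, 6, 9 and 12 weeks, with the labels hidden.
4. Call a female positive if any oocyte is at stage 8 or later. Write down stages too, so that one yolky oocyte is distinguishable from a full ovary.
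5. Add newly eclosed females, which should have no yolk, and females held for a week at 25°C on 12-hour days, which should all have it. These won't settle borderline stage 8 calls.
6. Confirm that vials agree well enough to separate a dip, a climb and a flat line.

Will this guarantee a good imaging week? No, because your reporter may never arrest deeply, and measuring it cannot change that.

Image at the dip if there is one, or anywhere within a sustained low period. If the reporter only climbs, use antibody staining in Canton S instead. If you can manage just one Canton S collection, fix at 3 weeks.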